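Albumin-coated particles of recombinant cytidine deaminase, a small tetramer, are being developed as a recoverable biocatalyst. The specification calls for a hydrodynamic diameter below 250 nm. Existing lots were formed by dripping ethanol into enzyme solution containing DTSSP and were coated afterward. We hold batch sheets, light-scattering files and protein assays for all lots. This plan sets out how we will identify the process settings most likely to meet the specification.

The primary factors will be when DTSSP is added and how much is present during assembly. Optimizing ethanol alone would address a probably weak variable, while raising early DTSSP to cap growth can instead produce larger particles.

Each lot will be assigned an early molar excess per subunit, calculated by multiplying DTSSP in mM by subunit mass in kDa and dividing by enzyme in mg/mL. Diameter will be examined against this value at 4:1 ethanol, with independent lots as replicates.

New lots with zero early excess will serve as both reference and leading candidate. They will be desolvated, pelleted and sonicated into amine-free buffer holding 3 mg/mL albumin. Core and coat will then be fixed together with 5 mM DTSSP for one hour at 4 °C, quenched with Tris and washed.

Transfer between proteins is unproven. Acceptance will therefore require sizing in matched buffer, micrographs showing discrete particles, monomers on a reducing gel, and adequate recovery. Should cores be lost on redispersion, we will select the minimum early excess that prevents it.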